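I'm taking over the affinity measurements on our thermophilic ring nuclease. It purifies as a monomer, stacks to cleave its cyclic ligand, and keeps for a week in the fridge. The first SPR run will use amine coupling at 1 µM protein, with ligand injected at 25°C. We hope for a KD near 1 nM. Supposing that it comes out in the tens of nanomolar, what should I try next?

Before blaming the preparation, I should ask what goes into the off-rate. It comes from a disappearance, and a disappearance pools every route of loss, making the one I name look too fast. Pharmacologists have this trouble when a hydrophobic drug vanishes from an enzyme incubation: some of the supposed metabolism can be poorly understood loss that happens without any metabolism at all.

My case would be the reverse, with catalysis as the unwanted route. Closely coupled monomers can probably assemble and cut the ligand, and the software would read the departing products as dissociation. Dense surfaces can put this enzyme's KD about fiftyfold too high, and stacking doesn't seem to tighten binding. I could end up throwing away good protein, or loading more and making matters worse.

So I'll load less, in twofold steps down to about 30 nM. I'll also order a fully 2′-fluoro ligand, since cleavage uses the ribose 2′-OH, and confirm by HPLC that it stays intact. Both ligands go over every surface. If turnover is responsible, only the native KD should drop with density. I'll report the value at which it stops dropping, once I've checked it against the analogue.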